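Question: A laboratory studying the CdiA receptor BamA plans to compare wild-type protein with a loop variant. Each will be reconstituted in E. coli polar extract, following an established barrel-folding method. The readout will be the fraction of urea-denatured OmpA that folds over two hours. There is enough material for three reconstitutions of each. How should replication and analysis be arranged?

Model answer: The membrane recipe is borrowed, and replication is worthwhile only if it permits the reaction. Borrowing becomes risky when a method proven for one activity is applied to another. Thus extract supports folding by BamA but gives no detectable self-cleavage of the BamA-binding CdiA fragment, which probably inserts itself and works best in DMPC.

That problem requires a change of activity, and there is none here. The substrate is OmpA, and barrel folding is precisely what the method was established for.

Keep the extract. Prepare wild type and variant side by side on three separate days, matching the amount of incorporated BamA and including the usual empty vesicles. Fit a folding rate to each time course, average any technical repeats, and compare the proteins within days, treating each reconstitution as one replicate.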